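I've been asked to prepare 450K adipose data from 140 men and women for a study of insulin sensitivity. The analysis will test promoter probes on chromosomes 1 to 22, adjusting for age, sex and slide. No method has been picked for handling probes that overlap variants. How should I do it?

The obvious route is a published exclusion list, which means inheriting any blank regions in it. Wherever a list is silent, unreliable probes pass as good ones. The Chen 2013 polymorphic list is silent on X and Y, unlike its cross-reactive companion, so an X study would need chromosome counts and a newer annotation to catch the 150–180 or so probes with variants above 1% frequency.

That gap can only hurt an analysis containing sex-chromosome probes, however. Mine stops at chromosome 22, and adjusting for sex brings none in. The standard lists do cover the autosomes. I'll apply an established polymorphic list and a cross-reactive list in the ordinary way, note the versions and numbers removed, and pass the data on.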